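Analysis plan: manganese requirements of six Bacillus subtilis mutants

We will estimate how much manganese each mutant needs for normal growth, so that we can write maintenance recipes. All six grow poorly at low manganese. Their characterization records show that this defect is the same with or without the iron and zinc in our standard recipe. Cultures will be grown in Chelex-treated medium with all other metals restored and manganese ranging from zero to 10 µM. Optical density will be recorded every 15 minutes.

We will retain the single-metal titration. Restoring the other metals can mislead a search among uncharacterized mutants, because a little iron may compensate for scarce manganese and make a sensitive strain look normal. Such a search calls for a base lacking manganese, iron and zinc, with separate add-backs and an independent specificity test. Here, all six defects are already known to persist at our iron and zinc concentrations, so those supplements are not hiding them.

Each strain and the wild type will be precultured overnight in the medium without added manganese, then diluted 1:100 across the concentration series. We will subtract medium blanks and choose a common reading time before the cultures plateau. At each concentration, we will calculate R = mutant optical density / wild-type optical density and report its spread across independent cultures.

The requirement for each mutant will be the lowest manganese concentration at which R levels off near one and the wild type grows normally. Strains that never reach that point will be reported as incompletely rescued within the tested range.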